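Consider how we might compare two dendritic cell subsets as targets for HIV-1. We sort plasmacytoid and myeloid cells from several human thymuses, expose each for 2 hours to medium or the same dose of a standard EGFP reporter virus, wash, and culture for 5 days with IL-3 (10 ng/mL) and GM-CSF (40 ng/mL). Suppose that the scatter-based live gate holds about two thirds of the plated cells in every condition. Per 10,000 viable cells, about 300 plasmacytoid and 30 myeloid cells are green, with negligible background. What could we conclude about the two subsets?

I am comparing 3% green cells with 0.3%, both measured among survivors, so I first wonder whether the denominators are comparable. If one subset died much more readily, the live gate could distort the ratio. Here, though, both retain about two thirds of plated cells, with or without virus. Per 10,000 plated, that gives about 200 green plasmacytoid cells and 20 green myeloid cells, and the tenfold difference remains.

Could infected myeloid cells die selectively? Losing another 180 per 10,000 might go unnoticed in overall survival, so I cannot strictly exclude it. But erasing the difference would require about nine in ten infected myeloid cells to vanish while infected plasmacytoid cells were spared. Nothing here points to such lopsided killing, and I would not adopt it as the explanation.

Next I ask whether green means the same thing in both subsets. Myeloid cells are more autofluorescent and take up material readily, but background is negligible, and captured virus is unlikely to give a strong EGFP signal five days after washing. Any extra false positives among myeloid cells would also narrow the gap. EGFP does require viral gene expression, so it misses silent infection, but that fits a comparison of productive infection. Both subsets receive the same cytokines, which support their survival but may mature them differently, so I would attach the culture conditions to the claim.

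I would conclude that thymic plasmacytoid cells are more permissive than myeloid cells to productive infection by this reporter virus under these conditions, with about ten times the frequency of infected cells at day five. Differential survival is an unlikely explanation. The result does not identify whether entry, a later step or spread in culture accounts for the gap, nor does it establish the same ratio for viruses using another coreceptor or in the intact thymus.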